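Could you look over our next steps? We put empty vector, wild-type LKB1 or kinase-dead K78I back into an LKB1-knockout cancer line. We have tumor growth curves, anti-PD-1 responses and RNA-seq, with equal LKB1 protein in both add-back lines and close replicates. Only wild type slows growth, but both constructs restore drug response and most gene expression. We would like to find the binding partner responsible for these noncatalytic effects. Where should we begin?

Add an LKB1 D194A line before you search for partners. Despite its label, K78I reportedly keeps roughly 10% of normal activity. That may be enough for nearly normal transcription and anti-PD-1 sensitivity while being too little to restrain growth, and neither equal protein nor close replicates excludes this. D194A lacks the magnesium-binding aspartate, is inactive, and resembles the knockout transcriptionally.

1. Run empty vector, wild type, K78I and D194A together, matching the levels of the three LKB1 proteins.

2. Compare phospho-SIK or phospho-AMPK in each line with empty vector. Dilute wild-type lysate into knockout lysate to confirm that you can detect less than a tenth of the normal signal. Residual activity may vary with substrate and expression level.

3. For each phenotype, calculate the rescue fraction as (mutant − empty vector)/(wild type − empty vector). For RNA-seq, use log expression of genes that wild type clearly changes. Responses can saturate, so this fraction does not measure enzyme activity.

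4. Interpret the mutants as a pair. If K78I rescues and D194A fails, a little activity probably suffices. If neither rescues, more is probably needed. If both rescue, you have support for kinase independence and a reason to seek partners.

5. Where a mutant fails, check its localization and its binding to STRAD and MO25, since structural damage could remove scaffolding too. Rescue of the knockout by a constitutively active substrate would strengthen a catalytic explanation.

Include D194A in the anti-PD-1 experiment, because the evidence for that allele covers transcription and the explanation for drug response is less direct. Meanwhile, call K78I hypomorphic and list what it restored. Describe the split as consistent with different activity thresholds, which you have not titrated, and state that deciding on scaffolding requires an inactive allele.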